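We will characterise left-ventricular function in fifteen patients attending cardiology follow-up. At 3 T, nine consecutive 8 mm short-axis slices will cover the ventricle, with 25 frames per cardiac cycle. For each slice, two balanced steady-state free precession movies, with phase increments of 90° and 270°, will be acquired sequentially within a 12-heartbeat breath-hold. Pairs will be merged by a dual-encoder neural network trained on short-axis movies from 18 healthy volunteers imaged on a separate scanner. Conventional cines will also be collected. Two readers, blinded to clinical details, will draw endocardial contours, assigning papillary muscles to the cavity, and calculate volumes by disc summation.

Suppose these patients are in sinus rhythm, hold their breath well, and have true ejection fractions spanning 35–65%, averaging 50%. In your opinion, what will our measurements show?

I start with what the readers actually trace: the edge between bright blood and darker muscle, which arises mainly from their different T2/T1 ratios. Off-resonance bands and flow artefacts can hide or mimic that edge at 3 T. However, the 90° and 270° movies put their bands in different places, so tissue lost in one should generally be visible in the other. With sinus rhythm and good breath-holding, the two should also line up closely.

Could a network trained on healthy hearts from another scanner shift the edge? For a cavity of roughly 25 mm radius in diastole and 18 mm in systole, a consistent half-millimetre shift changes ejection fraction by only about one percentage point. A five-point error would need roughly a millimetre of displacement all round the cavity in systole alone, or a much larger shift in both phases. That seems unlikely when both inputs already contain the patient's real boundary.

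If the network were imposing healthy motion, I would see the weakest ventricles pulled towards 60% relative to their conventional cines. But merging images depends mostly on local intensities, giving it little reason to invent contraction. Including papillary muscles in the cavity enlarges volumes and lowers ejection fraction somewhat, but does so in both methods.

I expect the merged movies to give ejection fractions averaging close to 50% and spanning roughly 35–65%. Volumes should agree closely with conventional cines, with individual ejection fractions differing by a few points and little systematic bias.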